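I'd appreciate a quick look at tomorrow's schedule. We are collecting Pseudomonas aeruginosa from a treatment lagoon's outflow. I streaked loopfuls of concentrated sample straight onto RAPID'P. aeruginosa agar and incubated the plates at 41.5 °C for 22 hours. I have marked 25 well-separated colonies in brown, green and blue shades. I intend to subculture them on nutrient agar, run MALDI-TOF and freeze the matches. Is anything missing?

Your schedule is fine. An extra passage on the selective medium helps when colonies come from filter membranes, because about a quarter of effluent presumptives then fail on the agar itself, while nearly all P. aeruginosa regrow. Yours have already grown as separate colonies in direct contact with that agar, so they have met that test. You have also included brown colonies, which is where most true effluent isolates are found. Subculture all 25, check their purity, identify them and freeze the confirmed ones as you intended.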